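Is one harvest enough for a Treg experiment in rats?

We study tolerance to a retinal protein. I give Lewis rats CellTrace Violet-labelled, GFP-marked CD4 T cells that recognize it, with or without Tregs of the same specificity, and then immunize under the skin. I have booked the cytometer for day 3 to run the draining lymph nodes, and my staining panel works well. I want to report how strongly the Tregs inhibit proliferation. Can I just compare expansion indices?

Best answer: Book more days and take more organs. Divided responders normally leave the draining node, and antigen-specific Tregs appear to hold them there as well as slow their division. On day 3, your Treg group could therefore show more responders and dimmer dye despite real suppression. An expansion index cannot correct for cells that have left.

1. Run a responder-only pilot to find the days spanning early division, arrival in the spleen and falling node counts.
2. Harvest both groups on consecutive days across that window. Start from days 3, 4 and 5, with at least three to five rats per group per day.
3. Take the draining node, spleen, a non-draining node and, if feasible, the eyes. Obtain absolute responder counts with beads, gating out transferred Tregs.
4. Compare dye profiles by organ and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the number of cells in generation i. Skip it if undivided or divided cells are too few to fit. Resolution runs out by about nine divisions, so late profiles can understate suppression.
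5. Include Annexin V and a viability dye. For a Th1 response, add CXCR3, because poor homing could also lower eye counts.

Then read the organs together. Less dilution and lower counts across sites, with unchanged apoptosis, support reduced proliferation. Extra divided cells in the node with fewer in the spleen and eyes suggest retention. Node counts that climb with Tregs while falling in controls suggest delayed exit.

Retention is inferred from limited mouse evidence, so check it in your rats. Give additional groups, with and without Tregs, the egress blocker FTY720 daily from just before immunization, and confirm that their spleens contain almost no divided responders. A proliferation deficit that remains is hard to blame on egress.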